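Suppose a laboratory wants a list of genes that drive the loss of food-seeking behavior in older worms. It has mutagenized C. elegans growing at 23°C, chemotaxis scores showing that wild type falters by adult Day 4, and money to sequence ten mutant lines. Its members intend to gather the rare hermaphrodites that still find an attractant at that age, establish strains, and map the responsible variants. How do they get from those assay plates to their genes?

Mapping requires descendants, and a superb performer that leaves none takes its mutation with it. By Day 4, a hermaphrodite has used nearly all her own sperm, so you must supply young males. Most of you would also ban FUdR, because it inhibits DNA synthesis and stops eggs hatching. Yet one day of exposure as adulthood begins, followed by removal, can increase the offspring from that late mating. Use the pulse and the males together.

Start the clock when you bleach the gravid F1, and raise the eggs on seeded NGM without drug. At hour 48, introduce 25 µM FUdR. At hour 72, wash the worms onto seeded, drug-free plates. Underline that withdrawal in your notes. At hour 144, select without sodium azide, for example by allowing 30 minutes to approach 0.01% diacetyl. Mate the pooled winners with unmutagenized Day 1 males.

The cross hides recessive alleles, so wait for its F2 before pulsing and selecting again. When the population clearly surpasses wild type of the same age, single out 8 to 16 worms and retest their lines on Days 4 and 5.

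Before paying for sequencing, test young adults at a half-maximal stimulus to remove lines that are always better. Measure lifespan and self-reproductive span to remove those with generally delayed aging. Then sequence and map, remembering that lines from one pool may share a mutation.

The pulse rests on little evidence. We do not know its mechanism, its optimal dose, or whether it helps matings after Day 4. So begin with four wild-type groups, pulsed or untreated and mated or unmated. Count viable offspring per mother and the fraction that breed, and size your collection accordingly. At another temperature, treat from roughly late L4 to young adult and repeat that pilot.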